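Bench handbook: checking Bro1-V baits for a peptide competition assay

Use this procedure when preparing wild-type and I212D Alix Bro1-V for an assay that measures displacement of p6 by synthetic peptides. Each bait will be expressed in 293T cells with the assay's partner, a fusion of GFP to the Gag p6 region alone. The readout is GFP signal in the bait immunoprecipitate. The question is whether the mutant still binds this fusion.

A pull-down can conceal a lost contact when the partner has two, as whole Gag does. This fusion offers Bro1-V just one site, so the ordinary control answers the question.

1. Use the assay's own baits, because binding can differ between constructs.
2. Equalize inputs and check bait expression, so that bands are comparable.
3. Include GFP alone to reveal background sticking.
4. Confirm that wild type recovers the fusion, which shows the procedure works.

If the mutant recovers it similarly, record p6 binding as retained and start the competition assay.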